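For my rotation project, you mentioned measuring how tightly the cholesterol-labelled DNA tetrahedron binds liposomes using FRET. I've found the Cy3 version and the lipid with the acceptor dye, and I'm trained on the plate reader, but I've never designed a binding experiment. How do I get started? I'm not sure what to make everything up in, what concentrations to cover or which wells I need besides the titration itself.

Hold the tetrahedron at about 10 nM, titrate acceptor liposomes and measure Cy3 quenching. Make everything, including liposomes, in one buffer, such as 20 mM HEPES pH 7.4, 150 mM NaCl and 2 mM MgCl2, checking the tetrahedron stays intact on a gel.

Extrude 100 nm liposomes with 1 mol% acceptor, and make twelve twofold dilutions from 1 mM lipid. Read triplicates in black non-binding plates at 30 and 60 minutes to confirm equilibrium.

Include:

- Buffer alone and tetrahedron alone give your baselines.
- Liposomes alone at each concentration give background to subtract.
- Cholesterol-free Cy3 tetrahedron across the series reveals nonspecific binding and acceptor absorption.
- Tetrahedron with acceptor-free liposomes reveals Cy3 changes unrelated to FRET.

Fit fractional quenching against lipid concentration for an apparent Kd, shifting the range if there's no plateau.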